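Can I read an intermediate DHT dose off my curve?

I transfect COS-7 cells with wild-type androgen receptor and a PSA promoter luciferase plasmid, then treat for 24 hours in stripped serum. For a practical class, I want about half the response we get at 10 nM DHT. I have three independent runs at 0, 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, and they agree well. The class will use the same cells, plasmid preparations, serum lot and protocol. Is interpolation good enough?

Yes, interpolate. People get into trouble with this reporter when they have only a strong 10 nM result and work downward from DHT's tight binding to the receptor. The promoter can make the response much steeper than binding suggests, so that PSA is nearly silent at 1 nM while a tandem-element reporter responds well. You have already measured the doses in between, with the promoter and conditions the class will use. Whatever steepness your system has is in your data.

Take your mean fold induction at 10 nM, call it F, and calculate the target as 1 + (F − 1)/2. This halves the response above vehicle. Find the two neighboring doses whose responses bracket that target and interpolate on a log concentration axis, or read the dose from a variable-slope fit. You need no second reporter or new pilot.

Laboratories disagree about where this promoter starts responding, so trust your own curve over a quoted threshold. Check the chosen dose beside vehicle and 10 nM when you rehearse the class.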